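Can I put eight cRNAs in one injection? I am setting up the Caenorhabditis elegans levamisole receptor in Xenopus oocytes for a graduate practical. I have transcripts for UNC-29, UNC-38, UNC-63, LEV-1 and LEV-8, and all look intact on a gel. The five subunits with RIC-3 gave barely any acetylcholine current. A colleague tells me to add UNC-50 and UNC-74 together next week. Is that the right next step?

Yes, inject all eight together.

There is a case in which adding helpers together misleads. When you are searching for untested accessory proteins to rescue a silent homomeric receptor, helpers that work separately can shrink or abolish the current when pooled. In that search, a failed pool rules out none of its members. You add candidates to RIC-3 one at a time and keep a combination only if it beats the best single addition.

Your five subunits, however, make the heteromeric levamisole receptor, for which RIC-3, UNC-50 and UNC-74 are an established set. A tiny current is what you should expect with two of those three missing. Screening them separately would spend oocytes on a settled question.

Mix the five subunit cRNAs with all three helper cRNAs at the amounts in the standard protocol for this receptor. Allow about three days for expression, then test with 100 µM acetylcholine and, after washing, with levamisole. Check a few cells before the class arrives, since oocyte batches vary.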